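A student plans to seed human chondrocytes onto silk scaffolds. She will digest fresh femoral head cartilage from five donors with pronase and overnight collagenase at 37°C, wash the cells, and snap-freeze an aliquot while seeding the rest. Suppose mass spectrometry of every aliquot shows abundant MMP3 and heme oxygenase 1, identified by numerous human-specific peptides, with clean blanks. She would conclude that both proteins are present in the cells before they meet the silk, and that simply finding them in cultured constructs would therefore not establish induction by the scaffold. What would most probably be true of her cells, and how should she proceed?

The first thing to settle is whether anything besides her cells could supply those peptides. Pronase and collagenase are bacterial, and any bovine serum in the digest could contribute similar sequences, but numerous human-specific peptides rule out both as the explanation. Clean blanks make instrument carryover unlikely, and agreement across five donors argues against one odd preparation.

Human material from elsewhere in the joint is the next possibility. MMP3 is secreted and can bind matrix, so some could travel with pericellular remnants, while marrow macrophages could contribute heme oxygenase 1. With reasonably trimmed cartilage, two protease treatments and washing, I would expect these contributions to be small. They would also be part of what she seeds, so her argument would survive them.

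Then there is the isolation itself. Chondrocytes spend that night alive at 37°C, losing their matrix and probably meeting more oxygen than they are used to. That is ample time to make both a stress protein and a matrix protease, so the abundance may owe much to digestion, on top of any donor disease. This would matter if she claimed that the levels reflected cartilage in the patient. But she claims only that the proteins are there before the silk, and her aliquot is taken after digestion, from the very suspension she seeds. It is the right sample for that statement.

Her cells very probably do contain both proteins at seeding, and she is right that detecting them later would not establish induction by the scaffold. She should go ahead as planned, using each donor's frozen aliquot as the starting point for that donor's constructs.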